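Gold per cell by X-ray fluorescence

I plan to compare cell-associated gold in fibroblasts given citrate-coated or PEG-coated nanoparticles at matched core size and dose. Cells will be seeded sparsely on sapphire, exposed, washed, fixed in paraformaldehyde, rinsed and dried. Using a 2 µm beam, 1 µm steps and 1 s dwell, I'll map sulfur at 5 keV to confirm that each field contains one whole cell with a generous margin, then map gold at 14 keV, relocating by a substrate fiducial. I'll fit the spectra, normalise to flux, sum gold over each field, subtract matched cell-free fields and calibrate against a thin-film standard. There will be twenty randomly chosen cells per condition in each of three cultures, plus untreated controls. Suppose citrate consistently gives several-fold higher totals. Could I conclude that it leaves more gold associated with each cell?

Suppose we ride along with a gold particle entering the medium. With a citrate coat, it picks up proteins and may clump and settle onto cells, whereas PEG tends to keep it dispersed and less sticky. Equal doses can therefore mean unequal delivery, but that is one way a coating leaves more gold on a cell. Likewise, a particle stuck outside the membrane legitimately counts as cell-associated.

Our particle might instead land on bare sapphire, where the generous margin would include it in the total. The matched cell-free fields remove that contribution. If a cell shields the surface beneath it, we subtract slightly too much, which should work against the stickier particles. Washing then removes loose gold, and although fixation and drying disrupt membranes, nanoparticles should stay caught in the crosslinked material. Movement within the cell does not alter a whole-field sum.

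Next comes the sulfur scan, with overlapping one-second exposures before any gold is counted. That dose could break bonds, drive off light elements and shrink the cell, though results differ between labs on whether fixed, dried cells do shrink in such scans. It would matter for fine structure or chemical state, but gold is not volatile, and a dry specimen has no liquid to carry it away. The fiducial and margin accommodate small shifts, so the same gold should be there for the second scan.

At 14 keV we are above gold's L3 edge, and its emission passes through a dried cell with negligible absorption. Cellular zinc emits nearby, but spectral fitting and untreated cells address that overlap. Gold's M lines lie near sulfur, but sulfur only serves to frame the cell. Stepping a 2 µm beam by 1 µm samples each particle repeatedly, yet does so equally in both groups, and calibration by area accounts for it.

I would go ahead as planned, and I am fairly confident that these risks are too small to create a consistent several-fold difference. You could conclude that, under these exposure and washing conditions, citrate coating leaves more gold associated with each cell on average.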